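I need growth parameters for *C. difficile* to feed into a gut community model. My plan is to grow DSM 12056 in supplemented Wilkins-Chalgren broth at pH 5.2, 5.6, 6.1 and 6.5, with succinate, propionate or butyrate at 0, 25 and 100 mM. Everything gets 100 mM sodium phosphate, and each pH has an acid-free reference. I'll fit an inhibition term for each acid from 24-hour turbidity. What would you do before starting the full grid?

First find out whether your inhibition terms would depend on the phosphate. At pH 5.6–6.1, this strain tolerates 100 mM phosphate or about 100 mM succinate, yet loses around three quarters of its turbidity with both. That much phosphate also turns partial propionate inhibition into almost no growth. Your acid-free references would look healthy, and the model would blame the acids entirely.

At pH 5.2 and 6.5, expect the phosphate alone to cost half the turbidity or more. At 6.5, succinate and propionate lower it no further, so no single correction will fit your grid.

1. Above all, cross each acid with 0, 10, 50 and 100 mM phosphate at every working pH, including acid-free cultures. Keep the 25 mM dose, since it is an open question whether low doses behave this way.
2. Divide each acid culture's blank-corrected turbidity by that of the acid-free culture with the same buffer level and pH. A ratio that changes across the series reveals an interaction.
3. Measure pH at inoculation and harvest. Drift can make the lightly buffered tubes the deceptive ones.
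4. Add separate controls, with and without acid, in which NaCl replaces phosphate at equal ionic strength. Use I = ½Σcz², where c is each ion's molar concentration and z its charge. Don't just equalize sodium, because doubly charged ions count disproportionately. Ionic strength may contribute, but it hasn't been disentangled from sodium load, osmotic stress, actual pH or phosphate itself.

Then decide for each pH. Wherever 100 mM allows normal growth and leaves the ratios unchanged, keep it. Elsewhere, exclude pH differences and try the weakest buffer that holds pH within about 0.2–0.3 units. Phosphate at 10–50 mM doesn't deepen propionate inhibition, but may not hold your pH, so verify that it does and that the shift disappears. If a shift persists with both the weaker buffer and its matched NaCl, reduce total salt. If it persists only with buffer, change buffers. Fit the model from the conditions that pass.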